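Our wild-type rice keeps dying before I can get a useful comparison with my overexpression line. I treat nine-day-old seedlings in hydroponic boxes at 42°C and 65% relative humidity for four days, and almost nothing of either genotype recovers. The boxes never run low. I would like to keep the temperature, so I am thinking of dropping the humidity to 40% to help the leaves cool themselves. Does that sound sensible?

Drier air will probably make things worse. Over several hot days, shoots can lose water faster than submerged roots replace it, and that can kill them despite the cooling.

Calculate vapor pressure deficit as 0.6108 × exp[17.27T/(T + 237.3)] × (1 − RH/100), using °C. Your change would push it from 2.9 to 4.9 kPa.

Keep 65% and add a nearly saturated treatment for both genotypes, where I would expect better survival. Pilot three days alongside four to find an exposure giving partial survival. Use roughly 50 plants per group in each of three independent experiments, and allow ten days for recovery.

If your line leads at 65% but by less in humid air, water retention is probably contributing. Any lead it keeps suggests another kind of protection.

Few genotypes have been examined this way, so monitor leaf and solution temperatures, and follow leaf hydration for 36 hours or longer. More drying and death at 65%, without hotter plants, would support this explanation.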